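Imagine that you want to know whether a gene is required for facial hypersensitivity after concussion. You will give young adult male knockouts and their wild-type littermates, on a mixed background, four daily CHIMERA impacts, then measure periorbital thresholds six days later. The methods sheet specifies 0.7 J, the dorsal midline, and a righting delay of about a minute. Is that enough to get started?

"Dorsal midline" leaves the front-to-back position open, and that could decide your experiment. In young C57BL/6J males, hitting bregma produces day-six allodynia, while hitting about 5 mm ahead leaves thresholds near sham. Righting looks alike, so it cannot warn you. You might have no allodynia for the knockout to abolish.

Because your background differs, check in wild types first. Randomize them to sham, bregma and forward impacts at equal energy, ink the piston to confirm contact, and measure thresholds blind at baseline and day six. Then test your knockouts at a site that lowers wild-type thresholds.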